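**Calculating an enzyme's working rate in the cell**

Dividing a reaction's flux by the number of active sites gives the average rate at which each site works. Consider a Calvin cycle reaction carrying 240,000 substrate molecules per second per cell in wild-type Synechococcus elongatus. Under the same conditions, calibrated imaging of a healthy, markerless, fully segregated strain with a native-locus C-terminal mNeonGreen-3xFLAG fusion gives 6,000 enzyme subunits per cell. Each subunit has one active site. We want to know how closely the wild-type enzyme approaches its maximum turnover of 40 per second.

The flux belongs to wild-type cells, whereas the enzyme count belongs to tagged cells. In this organism, expect this fusion to leave about half the usual amount of protein, even for a carbon fixation enzyme. Accurate optics and good correlation with published abundances can both coexist with that loss.

First convert the count, using wild-type copies = tagged copies/r, where r is the fraction of normal abundance remaining. Taking r ≈ 0.5 gives 12,000 sites. The working rate is then 240,000/12,000 = 20 per second, or about half of capacity. The uncorrected count would give 40 per second and suggest an enzyme with nothing in reserve.

Evidence for the default is limited, and some proteins may be unaffected. Before drawing a firm conclusion about spare capacity, measure r by mass spectrometry of shared native peptides in about four matched cultures per strain, normalizing to the bulk proteome. Nor can 40 per second be assigned to the tagged strain without measuring its own flux, which may also have changed.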